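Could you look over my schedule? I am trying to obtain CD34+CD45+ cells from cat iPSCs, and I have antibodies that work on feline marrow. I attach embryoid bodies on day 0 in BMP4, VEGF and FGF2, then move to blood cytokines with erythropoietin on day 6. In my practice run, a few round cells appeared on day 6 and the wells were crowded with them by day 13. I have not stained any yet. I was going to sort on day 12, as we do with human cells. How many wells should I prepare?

Settle the day before the well count. In similar dog cultures, double-positive cells appear around days 6–7, with the first round cells, and can vanish by day 9. The later crowds are mostly erythroid. That evidence is limited and may not transfer to cats, so stain floating and adherent cells daily on days 5–9, continuing if yield is still rising. Multiply viable cells per well by the double-positive fraction, and sort on the best day, provisionally day 7. Divide the number you need by that yield, then add wells for sorting losses.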